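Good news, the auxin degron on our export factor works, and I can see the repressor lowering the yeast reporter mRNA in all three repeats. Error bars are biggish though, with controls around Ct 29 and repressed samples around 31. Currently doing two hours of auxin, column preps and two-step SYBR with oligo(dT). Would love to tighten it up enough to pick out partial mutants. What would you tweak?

I'd first get more template into the reaction, aiming for Cts in the low to mid 20s. Around 31, sampling noise and primer dimers can blur a partial effect within your roughly fourfold window.

- Use about 1 µg of DNase-treated RNA per 20 µl RT, with cDNA making up to 10% of the qPCR. If yields are poor, improve lysis with bead beating or hot phenol.
- Switch to random hexamers or gene-specific priming, because export blocks alter poly(A) tails and can bias oligo(dT).
- Check for 90 to 110% primer efficiency, one melt peak and no-RT wells at least five cycles later. Redesign for a 70 to 150 bp product if needed.
- Normalise to an export-independent RNA such as SCR1 in budding yeast, using hexamers and a separate dilution.
- Compare 0, 30 and 60 minutes of auxin with your two hours. Use the shortest that lets old cytoplasmic mRNA clear while leaving ample control signal, since prolonged blocks make cells sick.
- If auxin alone sharply lowers the reporter, try rrp6Δ in your degron strain. The nuclear exosome can degrade retained mRNA, making strong and weak repressors look alike. This varies and may not hold for your degron, so check that the deletion raises the empty-vector signal and that wild-type repressor still lowers it.

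Your existing data will show where to concentrate. Technical replicates differing by over 0.3 cycles point to low template or pipetting, while tight wells with scattered repeats point to cultures or preps.

For the mutants, run four to six cultures harvested at matched OD, with wild-type repressor and empty vector in every batch, and do statistics on ΔCt. If Cts stay near 30, try one-step probe-based RT-qPCR.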